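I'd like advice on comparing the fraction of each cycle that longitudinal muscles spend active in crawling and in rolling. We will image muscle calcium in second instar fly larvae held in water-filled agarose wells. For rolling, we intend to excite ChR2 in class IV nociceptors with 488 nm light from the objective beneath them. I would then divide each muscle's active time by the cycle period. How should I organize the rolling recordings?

Organize them around seeing activity end, since duty cycle needs an offset as well as an onset. Your stimulus will give a fairly even mix of directions, but some eight rolls in ten will show the facing muscles entering contraction. Use those for onsets. Treating a muscle's disappearance from view as its offset could distort your comparison with crawling.

First label about 20 rolls as contracting or relaxing, and leave the setup alone if the counts are similar. If relaxing views are sparse, test stimulation from overhead. It may not help, particularly as the imaging light also activates ChR2. A flipped ratio means lamp placement can pick the phase, while an unchanged one leaves the reason unresolved.

Your next option is more recording. Six rolls per relaxing view is an unverified starting allowance, and most larvae won't roll at all.

If that costs too much, try driving the Goro neurons, although some rolling circuits run around them. You will get both orientations, with no assurance of more relaxation, so switch only if a new 20-roll tally improves. Calculate rolling duty cycles once you have enough directly observed offsets.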